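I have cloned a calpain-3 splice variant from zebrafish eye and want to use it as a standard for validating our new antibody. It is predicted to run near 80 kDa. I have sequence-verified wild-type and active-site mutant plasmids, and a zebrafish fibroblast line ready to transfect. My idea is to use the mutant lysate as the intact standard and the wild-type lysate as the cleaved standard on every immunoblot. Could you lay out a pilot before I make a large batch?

Make the pilot decide whether those lysates deserve their labels. Disabling the active site stops the protein from cutting, but fibroblast proteases may still cut it. Splicing may also change how fast the wild type digests itself.

Muscle calpain-3 would suit your scheme, because its inactive mutant accumulates largely intact. The human variant hMp84 in melanoma cells would not. There, both forms give plenty of full-length protein and similar fragments, although essentially only the wild type damages the cells. That picture is qualitative, with no responsible protease identified, so it cannot tell you how a fish variant will behave.

1. Look for an inactive-mutant comparison of this isoform in these cells. A band merely labelled autolytic does not count.

2. If there is none, plan for two outcomes: a largely intact mutant beside a fragmented wild type, or two nearly identical lanes.

3. Transfect empty vector and both plasmids together. Harvest at matched times, such as 24, 48 and 72 hours, and pellet floating cells separately so that you keep any expressing cells that detach.

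4. Lyse a parallel sample straight into denaturing buffer. Fragments seen only after ordinary extraction probably formed in the tube.

5. Use the vector lane to identify background bands. On unsaturated images, calculate cleaved fraction = fragment signal / (fragment signal + full-length signal).

6. Compare the constructs. Fragments missing from the mutant require the construct's activity. An unchanged fraction points to cellular proteases, and a partial decrease suggests that both contribute.

7. Test cleavage of a substrate by each construct, since fragments alone prove neither activation nor a failed mutation.

Scale up as planned only if the mutant proves largely intact and the wild type largely cleaved. Otherwise, either lysate can serve as a positive control for detection, but you will need another source of intact standard.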